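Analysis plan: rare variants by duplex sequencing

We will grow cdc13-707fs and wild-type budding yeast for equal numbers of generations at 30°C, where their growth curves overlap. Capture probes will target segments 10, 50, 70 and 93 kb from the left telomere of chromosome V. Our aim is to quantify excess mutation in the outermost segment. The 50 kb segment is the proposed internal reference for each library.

Before normalizing, we will divide the mutant's mutation frequency per duplex base by the wild-type frequency for each segment, with 95% confidence intervals from independent cultures. Overlapping growth curves cannot justify a reference, since hypermutable single-stranded DNA in this mutant runs about 70 kb inward. Mutation at 50 kb is raised roughly fourfold, so dividing by that segment would understate the outer segment's excess by about the same factor. The 93 kb segment will therefore be our first candidate, and we will normalize to it once it shows agreement between genotypes.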